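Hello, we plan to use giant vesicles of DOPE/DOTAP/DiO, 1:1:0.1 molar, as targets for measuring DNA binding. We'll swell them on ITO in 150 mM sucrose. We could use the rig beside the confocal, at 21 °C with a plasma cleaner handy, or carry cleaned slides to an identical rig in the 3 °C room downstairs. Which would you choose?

Your recipe has enough label to count as a building material. Whenever that is so, the temperature range in which the unlabelled material keeps its structure may no longer apply.

Here, roughly 5 mol% DiO encourages nonlamellar connections from about room temperature upward, and these probably stop the bilayers from separating. Beside the confocal you would get essentially no usable targets, and might waste weeks blaming the lipid's charge. Plasma and a stronger field won't rescue it.

Go downstairs, because the labelled mixture needs to be lamellar, and fluid chains aren't enough. Confirm that the chamber itself sits at 3 ± 1 °C, and swell for three hours. Step the amplitude up from your DOPC value in cold runs, watching size as well as yield. Once formed, the vesicles can come upstairs, settle in matched glucose for 30 minutes and be imaged at room temperature.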